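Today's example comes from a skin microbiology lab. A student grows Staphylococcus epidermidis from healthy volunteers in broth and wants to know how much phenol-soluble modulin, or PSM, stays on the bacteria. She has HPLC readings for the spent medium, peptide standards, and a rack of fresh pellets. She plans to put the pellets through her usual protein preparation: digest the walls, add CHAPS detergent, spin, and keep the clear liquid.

Keep those cells whole, and wash the peptide off them. Vortex the pellet from 5 ml of culture in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then spin at about 20,000g for 5 minutes. Dry the supernatant, extract it with 40% acetonitrile, and clear it. Dry that extract and redissolve it in water for HPLC against N-formylated standards, correcting for the fractions transferred and injected.

Why abandon her usual preparation? In Staphylococcus aureus, digesting the wall before adding CHAPS releases more protein but recovers less PSM than washing whole cells with the same detergent. These peptides are amphipathic, so perhaps they cling to liberated proteins or lipids and leave with the debris. Her clear liquid therefore cannot be assumed to hold everything the cells carried.

Now, that explanation is untested, and the evidence is narrow even in S. aureus. For her species, she should split a pellet, lyse half, and extract both halves with 2% CHAPS. A lower reading from the lysed half would tell her that the loss applies here too.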